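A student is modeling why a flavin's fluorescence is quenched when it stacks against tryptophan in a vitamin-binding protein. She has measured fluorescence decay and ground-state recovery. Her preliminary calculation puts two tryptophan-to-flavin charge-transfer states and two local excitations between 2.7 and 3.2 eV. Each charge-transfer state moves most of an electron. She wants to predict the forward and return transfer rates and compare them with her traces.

**1. Can she treat return transfer pairwise, since the ground state is so far below?**

She cannot safely do so. Two-state fragment charge difference gives |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²], where Δq is the donor-minus-acceptor charge matrix. Mixing with nearby states can contaminate Δq₁₂, and ΔE magnifies the error. With a 3 eV gap and a denominator of 1.8, a stray 0.03 e produces 50 meV. Return couplings can be up to two orders of magnitude too high, and rates up to four. Forward couplings tend to stay within threefold in either direction. Fairly complete electron transfer does not rule out the problem.

**2. What should she calculate instead?**

She should obtain the states with an optimally tuned range-separated functional and construct Δq over the ground state and every low excitation, bright ones included. Including the ground state in this joint treatment matters most. Diagonalizing Δq yields neutral vectors, with eigenvalues near 0, and charge-transfer vectors, near ±2. She transforms the adiabatic Hamiltonian into this basis, rediagonalizes inside each block, and reads the couplings between blocks. She repeats with more states until the values converge, especially for return transfer.

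Next she obtains driving forces at relaxed geometries with state-specific solvation, because linear response can leave charge-transfer energies too high. Finally, she combines Marcus–Levich–Jortner rates for all channels with internal conversion in a kinetic model.

**3. How far should she trust the outcome?**

The evidence on the size of the effect is limited and varies among laboratories, so she should compare pairwise and multistate values for her own protein. Agreement with her traces offers only indirect support, because inverted-region rates depend steeply on driving force and reorganization energy. She must also confirm that the states are localized and weakly coupled, as the rate expression assumes.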